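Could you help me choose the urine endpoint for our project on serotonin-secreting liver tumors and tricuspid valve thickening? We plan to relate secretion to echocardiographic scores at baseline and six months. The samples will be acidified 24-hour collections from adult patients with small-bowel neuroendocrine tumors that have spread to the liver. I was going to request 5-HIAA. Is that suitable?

Yes, it is. The concern about 5-HIAA staying flat while valves enlarge comes from mice with engineered liver tumors, where labs' results differ and investigators should check it against urinary serotonin in their own model. Your samples come from patients, for whom urinary 5-HIAA remains the standard. Give participants the laboratory's usual instructions on serotonin-rich foods and interfering medicines, and check that collections are complete. Multiply concentration by 24-hour volume, and relate that daily output to the valve scores at each visit. Request 5-HIAA as planned.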